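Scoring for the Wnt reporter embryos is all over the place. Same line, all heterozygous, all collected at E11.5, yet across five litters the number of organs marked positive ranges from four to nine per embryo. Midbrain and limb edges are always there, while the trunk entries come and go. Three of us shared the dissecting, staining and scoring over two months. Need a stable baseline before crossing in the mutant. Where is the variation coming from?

My best bet is uneven reagent penetration, compounded by different scoring thresholds. At E11.5, whole-mount X-gal reaches superficial sites such as midbrain and limb edges easily, while staining inside the trunk depends on how each person opened and fixed the embryo. Assuming yours is a lacZ reporter, I'd consider these in order:

1. Dissection and fixation may differ. A torn body wall lets substrate in, and overfixation kills weak activity. Open every trunk identically, fix for 30 minutes on ice in 0.2% glutaraldehyde with 1% formaldehyde, and include 0.02% NP-40 and 0.01% deoxycholate in the washes and stain. Keep staining time and temperature constant.
2. Scorers may disagree about faint or buried blue. Use a fixed organ list with reference photographs, recording strong, weak, absent or not assessable. Liver staining can be missed even when an embryo looks unambiguous, probably because the liver is naturally coloured and lies directly beneath the heart. Score the two separately, and section before calling the liver negative.
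3. Stages may differ. E11.5 embryos can span half a day while Wnt activity is changing quickly in organ buds, so match them by tail somite count.
4. The transgene may be variably silenced. Suspect this if patchiness persists among matched littermates or tracks with one parent.

The quickest test is for all three of you to score the same 15 to 20 coded embryos or photographs independently. Disagreement points to scoring. If you agree, sort the results by dissector, staining date, stage and parent. Then section a few positive and negative trunks, including levels through heart and liver: blue confined to surfaces and cut edges indicates poor penetration. Embed without xylene, which can dissolve the stain.

For the baseline, have one person process two or three fresh litters from one stud, including wild-type littermates for background. If the trunk still varies, stain cryosections directly, which removes the penetration barrier. Variation that survives this is probably biological, so restrict your analysis to reliable domains. When the mutant comes in, compare littermates stained together and scored blind, since the cross may also change the genetic background.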